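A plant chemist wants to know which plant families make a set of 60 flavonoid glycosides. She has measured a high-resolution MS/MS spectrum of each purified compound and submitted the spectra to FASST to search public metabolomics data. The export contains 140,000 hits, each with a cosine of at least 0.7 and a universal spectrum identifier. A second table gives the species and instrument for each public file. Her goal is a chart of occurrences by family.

The right way to count follows from how a hit is produced.

A deposited spectrum contains fragments of whatever the instrument isolated, along with noise. Related plant compounds often share a few strong fragments and differ in the rest. For consistently scaled intensities a and b, their similarity is

cosine = Σ(aᵢbᵢ)/√(Σa² × Σb²).

Only paired peaks enter the numerator, but all peaks enter the denominator. An unpaired peak therefore counts against a match, provided it is still in the list.

Now suppose the shared peaks agree perfectly and account for the whole query, but for only a fraction f of the hit's summed squared intensity. The cosine is √f. At f = 0.25 it is 0.5, yet deleting the unpaired peaks raises it to 1. An indexed search simplifies spectra, and this is probably how poor matches come to pass. Since the exported score cannot reveal what was removed, it can only nominate candidates. The procedure follows from that.

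1. Fetch the original spectrum for every hit by its identifier, setting aside any that are unavailable.
2. Recalculate the cosine on unfiltered peaks, paired one-to-one within 0.02 Da. This matters most, as it can eliminate the majority of hits.
3. Require a score above 0.7 and initially three matched ions. Tune these limits on borderline mirror plots, and review two-ion spectra manually.
4. Tabulate survival for each glycoside. Because f varies, no common correction factor applies.
5. Search the 60 spectra against established libraries at the same thresholds, excluding putative entries. Separate identical compounds and equivalent ions from isomers and different structures. The share of retained hits whose query matches either latter class is a lower bound on ambiguity, not a false discovery rate.
6. Then count by family, specifying spectra or samples. Compare with the original pattern and check for instrument effects.

Noisy true matches may be lost, so an empty family does not establish absence. Key occurrences still need confirmation with standards under identical conditions.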